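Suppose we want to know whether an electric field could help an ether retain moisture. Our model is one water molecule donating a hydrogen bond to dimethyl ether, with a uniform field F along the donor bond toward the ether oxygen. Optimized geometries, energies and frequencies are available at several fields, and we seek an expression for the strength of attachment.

Reading strength from contact length could miss strengthening, because a well can deepen without its minimum moving. Its depth is measured from the separated molecules, which still align and relax in the field. Thus E_complex(F) = E_water(F) + E_ether(F) − D(F), giving D(F) = E_water(F) + E_ether(F) − E_complex(F), with every species optimized at F.

Polarization also softens the donor O–H, so its red shift qualitatively supports rising D above roughly 0.5 V/Å. Near that field, softening can accompany flat or slightly falling D. The onset is uncertain for ethers, so plot both and trust D.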